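A membrane topology predictor's general benchmark score can be a poor guide to its accuracy within one protein family. In at least one pipeline, on one set of human G protein-coupled receptors (GPCRs), OCTOPUS and MEMSAT-SVM find the expected seven helices only about half the time, despite good general scores. Many other predictors hold up, including some with lower general scores. Choosing by benchmark rank can therefore leave you with many wrong helix counts.

Results differ between labs, for unknown reasons. HMMTOP finds seven helices in about four in ten of that set, far behind TMHMM. On another lab's rhodopsin-family GPCRs it exceeds nine in ten, against TMHMM's eight, and it leads in other GPCR families too. That comparison omits OCTOPUS and MEMSAT-SVM. A poor score could reflect the tool, how it is run or the sequences chosen.

1. By default, use curated annotation, such as Swiss-Prot, or a consensus constrained by experimental evidence, such as CCTOP. Both give seven helices for about nine in ten of that human set, although a plausible count does not verify a topology. CCTOP combines ten predictors, weighting each by its accuracy (0 to 1) and experimental evidence by 20. It borrows evidence from homologs with over 40% identity, over 80% of the query's length and all their own helices aligned. On some general benchmarks it beats all ten predictors even without evidence, whereas another consensus, TOPCONS, trails the best of them.

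2. When running predictions, a workable preparation is to remove transit and signal peptides, and to constrain the new N-terminus to be non-cytosolic after removing a signal peptide. The effect on helix counts is unproven, and some signal peptides are missed or falsely called.

3. Run three or four predictors, including HMMTOP and TMHMM for GPCRs, through your own pipeline on about 50 full-length family members with well-supported helix counts, spanning the large subfamilies. If a tool matches about 90% or more with no weak subfamily, use it to count helices in unannotated members, and inspect unusual counts. Otherwise, check settings, trimming and output parsing on a few failures, and return to the default if errors persist.

4. Treat CCTOP predictions with a reliability score below about 85% as less certain. This cutoff flags a large minority of predictions and is unproven within individual families.

The mismatch between general and family accuracy is known for one human GPCR set, but allow for it with other families and newer predictors too. Even for GPCRs, use curated annotation or an evidence-constrained consensus unless a single predictor has passed the check on your own sequences and pipeline.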